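# Estimating growth from lineage recordings without re-dating a UPGMA tree

When estimating growth from sequential lineage recordings, it is tempting to freeze a UPGMA topology and refine its branch lengths with a mechanistic editing model. In a HEK293T clone recorded with DNA Typewriter for 25 days, re-dating with SciPhy more than doubles the growth rate inferred under a constant-rate model and implies implausibly fast doubling. The same topology gives plausible growth when it is simply rescaled. The inflation therefore enters through the assigned branching times, although why they go wrong isn't established.

Infer topology and times jointly, using SciPhy in BEAST 2 with per-tape editing rates, unequal insertion probabilities and the origin fixed at the culture duration T. This recovers trees more accurately than UPGMA on data simulated under SciPhy's model. With the sampling fraction estimated, it also gives realistic HEK293T doubling times. Allow about two weeks for 1,000 cells, and subsample larger datasets, which may not converge.

If that is unaffordable, build UPGMA from order-aware distances, multiply every branch by T divided by the root height, and fit a birth-death-sampling model with those times fixed. Growth comes out slightly above the joint estimate, and the broad topology is similar. Branching falls up to several days earlier than under joint inference, so don't rely on the node dates.

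In constant-rate fits, estimate the sampling fraction. Fixing it at sampled cells divided by the final count lowers jointly inferred HEK293T growth by roughly a sixth and implies about tenfold too few cells. Estimating it brings the implied population into line with the count, with a fraction roughly an order of magnitude below the counted one. Treat that fraction as an effective parameter. Nonuniform cell selection, sequencing or filtering is a possible but unproven explanation, and the lower fraction could instead be absorbing changes in growth over time. With time-varying rates, a fixed fraction leaves little shortfall, although early HEK293T growth becomes unrealistically fast.

These growth effects aren't established for other cell lines, recorders, sample sizes or degrees of tape saturation. Start with the same approach in similar systems, and don't assume that re-dating is safe on a better topology.

Check the net growth rate r, which is birth rate minus death rate, by comparing exp(rT) with the final cell count and ln(2)/r with known doubling times. For time-varying models, check each period's doubling time as well, since a fit can match the count through unrealistic early growth.

When you need a growth rate and cannot afford joint inference, rescale the UPGMA tree instead of re-dating it.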